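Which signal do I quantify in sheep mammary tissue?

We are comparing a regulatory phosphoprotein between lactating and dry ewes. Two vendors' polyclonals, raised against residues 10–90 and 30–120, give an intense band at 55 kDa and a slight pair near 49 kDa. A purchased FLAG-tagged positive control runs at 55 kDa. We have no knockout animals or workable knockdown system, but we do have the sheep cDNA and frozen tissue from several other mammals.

You cannot tell yet. Those immunogens share residues 30–90, so both antibodies could be binding one abundant bystander. Your control may match it only because FLAG can shift a protein upward by more than the tag's weight. Keep the 49 kDa pair in contention.

Start by expressing the sheep protein without a tag. Run it alongside tagged and empty-vector transfections to learn where it really migrates, and buy an antibody against a conserved region outside residues 10–120.

Your freezer can partly substitute for a knockout. Find a species whose protein differs substantially within one original immunogen but retains the conserved region, and choose tissue rich in the mRNA. Enrich both species' lysates on phosphate-affinity beads so that a missing signal means something.

Now examine each band in turn. A good candidate fits the untagged product and appears with both antibodies in sheep, while its counterpart in the other species appears only with the conserved-region antibody. This is weaker evidence than depletion, so call the assignment provisional. Mass spectrometry of each purified band can test whether the pair reflects phosphorylation.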